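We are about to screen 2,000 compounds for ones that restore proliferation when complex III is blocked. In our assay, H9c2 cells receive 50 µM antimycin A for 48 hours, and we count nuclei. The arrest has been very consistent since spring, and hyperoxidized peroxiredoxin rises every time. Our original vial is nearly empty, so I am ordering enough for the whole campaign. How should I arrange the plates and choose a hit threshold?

A threshold based on your current data could label nearly every well a rescue. Arrest at this dose can belong to one antimycin lot, and your replacement may allow almost normal growth with just as much hyperoxidation. Months of repeats from one vial cannot reveal that, even at a saturating dose.

Save the remaining material and run a pilot before buying in bulk.

1. Gather about three lots from at least two suppliers. Test them beside the old stock and vehicle in each independent experiment, over a dose range.
2. Seed sparsely enough for unrestricted growth, and hold the serum batch constant.
3. Verify by oxygen consumption that respiration stays blocked for 48 hours.
4. Measure EdU, Annexin V/7-AAD and doublings, calculated as log2(final count/initial count). Compare each lot with vehicle separately.

If all lots arrest growth, confirm with myxothiazol and a second serum batch. Then put vehicle and antimycin-only controls on every plate and set your threshold from their separation and scatter. If any lot blocks respiration while cells keep dividing, redesign the screen, because its hits might only counteract something peculiar to one preparation.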